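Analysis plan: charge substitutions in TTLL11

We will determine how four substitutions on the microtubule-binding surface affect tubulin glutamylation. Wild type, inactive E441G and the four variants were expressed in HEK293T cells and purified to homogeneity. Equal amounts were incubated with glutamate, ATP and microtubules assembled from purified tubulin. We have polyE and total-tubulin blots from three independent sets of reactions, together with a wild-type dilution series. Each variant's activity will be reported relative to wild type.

The standard analysis integrates polyE across the whole tubulin region, which has the weakness of counting any other glutamylated protein that runs there. This matters in lysates of TTLL11-transfected HEK293T cells, where qualitative blots show an unidentified substrate between α- and β-tubulin. It stays modified when microtubule binding is impaired and makes defective mutants look active.

Our reactions contain purified enzyme and purified tubulin. The cells served only to produce the enzyme, so that substrate should be absent. We will therefore use the standard analysis.

1. We will use the dilution series to confirm that all measurements fall within the linear range.
2. We will draw one box covering both tubulin subunits, keep its size constant across lanes and subtract local background.
3. We will divide polyE intensity by total tubulin to obtain R.
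4. Within each blot, we will calculate activity as (R_variant − R_E441G)/(R_wild-type − R_E441G).
5. We will report each replicate, the mean and the standard deviation.

Signal above the E441G baseline will be interpreted as glutamylation of tubulin by the added enzyme.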